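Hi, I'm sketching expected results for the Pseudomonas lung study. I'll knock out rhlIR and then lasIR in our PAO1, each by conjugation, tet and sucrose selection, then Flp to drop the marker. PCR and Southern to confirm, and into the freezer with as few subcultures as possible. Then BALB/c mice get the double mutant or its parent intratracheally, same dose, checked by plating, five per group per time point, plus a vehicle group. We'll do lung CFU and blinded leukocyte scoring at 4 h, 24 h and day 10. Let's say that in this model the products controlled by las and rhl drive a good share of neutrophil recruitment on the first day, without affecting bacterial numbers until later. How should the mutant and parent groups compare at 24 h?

PCR and Southern will confirm your deletions, but they won't reveal a stray mutation elsewhere, and PAO1 can pick up changes that impair twitching. Since type IV pili affect adherence and infection, I did wonder about that. To alter this comparison, though, such a variant would have to be the very colony you picked, or take over the culture. With two rounds of allelic exchange, minimal passage and prompt freezing, that's unlikely, and nothing you describe suggests it. I wouldn't change the prediction for it.

At 24 h, expect similar lung CFU in the two infected groups, but clearly less neutrophil infiltration with the double mutant. Its blinded scores should fall below the parent's while staying above vehicle, because LPS, flagellin and other stimuli independent of las and rhl will still recruit cells. With five mice per group, some individual scores may overlap. Matching counts at this point would let you attribute the milder inflammation to the missing quorum-controlled products, with any difference in bacterial load emerging later.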